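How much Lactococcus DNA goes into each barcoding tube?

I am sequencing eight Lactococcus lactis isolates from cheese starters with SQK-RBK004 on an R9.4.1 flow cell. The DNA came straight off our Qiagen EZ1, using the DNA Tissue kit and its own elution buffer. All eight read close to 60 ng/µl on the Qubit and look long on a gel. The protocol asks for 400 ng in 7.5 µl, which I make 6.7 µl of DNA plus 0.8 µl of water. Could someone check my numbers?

Limit each extract to 2 µl, and add 5.5 µl of nuclease-free water. Your arithmetic is right, but the elution buffer enters the transposase reaction along with the DNA. More than 2 µl of EZ1 eluate reportedly inhibits library preparation, possibly because of its sodium azide. Your 6.7 µl is over three times that, so it could give a worse library despite excellent DNA.

You will be using 120 ng per barcode. Roughly 125 ng can be enough to close a bacterial chromosome, so proceed without cleanup. If a future extract falls far below that, bind it to 1× AMPure beads, mix by flicking, wash, elute in about 20 µl of water and requantify. Once it is in water, you can use up to 7.5 µl.

Aim for at least 50× coverage per isolate. If a barcode gives few reads, suspect the buffer before adding more extract.

The evidence for the exact limit is thin. You can check it by giving spare barcodes to 2, 4 and 6.7 µl of one extract and a bead-cleaned control.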